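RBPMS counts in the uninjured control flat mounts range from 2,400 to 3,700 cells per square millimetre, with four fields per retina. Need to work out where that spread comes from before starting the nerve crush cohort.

Field placement is the likeliest source. Mouse ganglion cell density falls by roughly half towards the periphery and differs between quadrants, so four fields can easily produce that spread.

- Check sampling first by plotting each field's density against distance from the disc. If positions weren't recorded, reimage the highest and lowest retinas at matched locations and see whether they converge.
- Test the counting by having two people score the same ten images blind. Disagreement beyond about 5 to 10 percent calls for firmer rules on faint cells and borders.
- Inspect the low-count retinas for weak staining or cells outside the focal plane. Thorough vitreous removal, three days in primary and short z-stacks usually help.
- Compare whole retinal areas, since 10 percent linear shrinkage raises density by about 23 percent. Standardise fixation and mounting if they differ.

For the cohort, I'd take twelve fields per retina, at about 0.5, 1.0 and 1.5 mm from the disc in each quadrant, keeping track of orientation. A coefficient of variation around 10 percent between animals is workable. If it stays much higher, tile whole retinas and count automatically.

Express each crushed eye relative to its fellow, keeping a few naive animals because the fellow eye can react too.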